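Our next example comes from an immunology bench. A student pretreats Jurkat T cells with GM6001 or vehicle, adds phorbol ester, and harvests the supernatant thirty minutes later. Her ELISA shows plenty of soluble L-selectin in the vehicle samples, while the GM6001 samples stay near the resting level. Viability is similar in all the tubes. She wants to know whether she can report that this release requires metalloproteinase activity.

Now, you may remember that this drug can mislead us. When does that happen? The concern is a receptor that trickles out of unstimulated cells for days. There, GM6001 or BB-94 can leave most of the release intact even though it depends on ADAM17. The evidence for that is limited, but it is enough that we would let stable knockdown decide such a case, with a comparison of TIMP-3 against TIMP-1 and TIMP-2 as support.

Look at her protocol, though. She added phorbol ester and collected for half an hour. This is acute, stimulated shedding, for which these inhibitors work well, and the drug blocked the very event she is asking about.

So she analyzes it in the ordinary way. She subtracts the matching resting signal from each stimulated value, divides the drug result by the vehicle result, and takes that ratio from one. She repeats this in independent cultures and reports that the release is metalloproteinase dependent. A broad inhibitor cannot name the individual enzyme, but her claim does not require that, and she needs no knockdown to make it.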